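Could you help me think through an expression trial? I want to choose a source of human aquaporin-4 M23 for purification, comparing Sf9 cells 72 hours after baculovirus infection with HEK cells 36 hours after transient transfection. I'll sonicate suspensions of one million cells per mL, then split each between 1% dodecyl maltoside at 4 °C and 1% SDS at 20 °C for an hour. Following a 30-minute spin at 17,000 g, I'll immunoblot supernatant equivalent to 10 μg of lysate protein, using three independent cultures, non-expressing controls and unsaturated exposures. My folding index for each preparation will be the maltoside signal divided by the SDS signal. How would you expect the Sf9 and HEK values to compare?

Newly made aquaporin-4 can fold into tetramers, which in M23 assemble into orthogonal arrays, or remain misfolded in internal membranes. By 72 hours, infected Sf9 cells are producing protein heavily while their folding and trafficking machinery deteriorates. HEK cells at 36 hours are likelier to keep pace. Sonication retains both pools, after which SDS extracts most of each, whereas maltoside favours folded protein. At this cell density, both detergents are in ample excess.

Expression load could therefore explain much of any difference attributed to the host. That limits claims about insect cells in general, but it does not undermine a choice between these two production conditions, because aggregated protein is lost to purification whatever caused it.

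The spin could also remove correctly folded arrays, penalising the host that assembles them best. However, 30 minutes at 17,000 g efficiently clears particles of very roughly a thousand Svedbergs or more, whereas even a hundred-tetramer array should sediment at a few hundred at most. Exceptionally large arrays or undissolved patches may be lost, but reversing the ranking would require much of the HEK protein to survive sonication and detergent in that form, which is less likely. On the blot, monomer and any SDS-resistant oligomers should be counted together.

The HEK index should be higher, probably with most of its protein maltoside-soluble, while Sf9 should leave a substantial share in the maltoside pellet. Sf9 may still give the stronger SDS signal, so the absolute maltoside-soluble yield is worth comparing too. The index measures extractability as a proxy for folding and does not establish that arrays remain intact.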